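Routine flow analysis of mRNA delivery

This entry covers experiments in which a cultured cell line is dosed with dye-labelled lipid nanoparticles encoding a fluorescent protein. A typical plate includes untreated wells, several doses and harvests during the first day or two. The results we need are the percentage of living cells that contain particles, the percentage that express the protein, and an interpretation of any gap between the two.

1. Compare treated and untreated singlets on scatter, and gate any low-forward-scatter group separately. Even empty particles can create this damaged population within hours.
2. Add propidium iodide (5 µg/mL) and titrated Annexin V to unfixed cells in calcium-containing binding buffer. Leave them for 15–30 minutes in darkness at room temperature, dilute with buffer and acquire without a wash. This detects essentially all the damaged cells, whereas eFluor 450 may detect only half.
3. Call cells live only if they are unstained and in the main group. The dye's weakness is established only in HeLa at one dilution, so test your own dye against step 2 on particle-treated cells. Heat-killed cells cannot validate it.
4. Always back-gate particle-positive non-expressers onto scatter before proposing delay or poor endosomal escape. This step matters most, because damaged cells show nearly normal uptake with almost no expression and so imitate both.
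5. Record frequency, absolute count, uptake and expression for both groups at every dose and harvest. Otherwise gating hides toxicity, and cell loss resembles recovery.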